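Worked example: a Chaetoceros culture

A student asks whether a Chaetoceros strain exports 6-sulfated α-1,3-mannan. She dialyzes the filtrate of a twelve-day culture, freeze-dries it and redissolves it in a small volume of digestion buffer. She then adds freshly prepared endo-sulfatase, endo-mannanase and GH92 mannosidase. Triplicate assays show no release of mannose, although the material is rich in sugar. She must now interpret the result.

The result is inconclusive. Dialysis leaves the exudate's polymers together, and active enzymes can fail entirely in this mixture. She should first enrich the mannan by anion exchange, trying a 1.35 M NaCl wash and 2.5 M elution, then desalt and digest. Evidence for the inhibition is sparse, but comparing crude and enriched portions tests it. She also needs an exo-acting mannose-6-sulfate sulfatase, because her three enzymes release little unsulfated mannose. "Not detected" applies only if the enriched sample stays negative and spiked mannan responds as well there as in buffer.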